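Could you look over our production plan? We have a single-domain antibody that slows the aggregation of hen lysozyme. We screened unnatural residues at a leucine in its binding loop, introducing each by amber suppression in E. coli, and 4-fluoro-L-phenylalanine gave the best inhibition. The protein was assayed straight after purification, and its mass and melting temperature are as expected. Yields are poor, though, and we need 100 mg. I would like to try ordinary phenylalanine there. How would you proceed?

It would be a mistake to commit to low-yield production just because the winning residue is unnatural. The particular reason to distrust a natural replacement arises when a thiol has been added to dehydroalanine. That process scrambles the alpha carbon and might disturb the loop, leaving a product that expression may be unable to reproduce. Your residue was installed by the ribosome in the L configuration and underwent no later chemistry, so your plan is sound.

First, replace the amber codon with a phenylalanine codon and express a small culture in your standard strain. Purify it as before, and check its mass and melting temperature.

Next, run your usual aggregation dose response beside the fluorinated hit and the leucine parent. The fluorine may contribute something to binding, and this routine measurement will tell you how much. You do not need a chemically treated control or an epimer analysis.

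If the phenylalanine variant is potent enough, use the pilot yield to size the culture and make your 100 mg.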